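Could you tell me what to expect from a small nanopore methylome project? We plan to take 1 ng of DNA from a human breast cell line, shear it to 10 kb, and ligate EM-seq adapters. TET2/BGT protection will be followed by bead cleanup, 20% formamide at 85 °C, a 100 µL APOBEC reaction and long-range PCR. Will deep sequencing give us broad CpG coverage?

Your forecast rests on the sample being equivalent before and after a customary temperature step. Such steps can alter a susceptible fraction while the preparation as a whole seems unchanged. For example, freezing and thawing the dye-labelled protein EF-Tu can, for unknown reasons, create a population that is mistaken for its compact form.

In your case the affected molecules would disappear from view. A 10 kb strand needs only one break between its adapters to drop out of PCR, and 1 ng leaves few to spare. Expect a working but modest library with many duplicates. Deeper sequencing will increasingly reread the same molecules, and you might mistake the patchy coverage for the limit of your input.

You will get more library, and apparently greater complexity, with about 67% formamide at 80 °C. Better survival of long strands is the probable reason, though the evidence is too narrow to promise a coverage figure. Elute from the beads in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill straight away. Then add the deamination reagents directly, to 100 µL. APOBEC works in the remaining 13.4% formamide, so no cleanup is needed in between.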